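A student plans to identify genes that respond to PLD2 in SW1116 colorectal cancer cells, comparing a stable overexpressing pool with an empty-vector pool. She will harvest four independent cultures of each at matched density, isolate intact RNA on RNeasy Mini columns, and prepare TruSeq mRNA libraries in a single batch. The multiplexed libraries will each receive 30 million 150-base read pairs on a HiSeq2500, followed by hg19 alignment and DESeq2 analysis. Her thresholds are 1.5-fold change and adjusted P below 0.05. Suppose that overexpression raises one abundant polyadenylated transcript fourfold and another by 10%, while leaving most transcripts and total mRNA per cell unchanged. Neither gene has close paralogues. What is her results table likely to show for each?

Her readout is the number of fragments assigned to each gene, which reflects that transcript's share of the polyadenylated RNA, weighted by how efficiently it is captured, amplified and mapped. The main question is whether those steps could create or hide a difference. Length, GC content and priming biases can make one gene yield considerably more reads than another, but she is comparing each gene with itself. To alter either call, a bias would have to differ systematically between the pools, shrinking the fourfold change by about 2.7 times or inflating the small one by a further 36%. With intact RNA, one library batch and multiplexed sequencing, that is implausible. There are no close paralogues to contribute misassigned reads, and an unchanged abundant gene should sit close to a ratio of one.

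A large rise in an abundant transcript also takes reads from everything else. However, even a rise from 0.1% to 0.4% of the library barely affects the remainder, and DESeq2's median-of-ratios normalisation corrects for it when most genes are unchanged, as they are here.

At 30 million pairs, each gene should have thousands of counts or more, so variation between cultures will matter more than counting noise. If that variation is roughly 5 to 15%, four cultures per group give a standard error on the ratio of roughly 4 to 11%. That is tiny beside a fourfold rise but comparable to a 10% one.

Her table should therefore show the first gene with a log2 fold change near 2 and a very small adjusted P, comfortably passing both thresholds. The second should show a log2 fold change around 0.14 and will probably be nonsignificant after adjustment. Even if very tight replicates make it significant, it will fall well short of the 0.585 log2 cutoff and stay off her list of responsive genes.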